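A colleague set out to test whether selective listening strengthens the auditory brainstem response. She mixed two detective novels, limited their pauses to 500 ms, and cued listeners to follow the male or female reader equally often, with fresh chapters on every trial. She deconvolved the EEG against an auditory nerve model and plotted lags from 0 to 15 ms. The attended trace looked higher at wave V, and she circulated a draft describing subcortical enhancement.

The draft's conclusion does not yet follow, because an early lag does not establish a brainstem source. The remaining pauses are long enough to evoke large cortical offset and onset responses that vary with attention. Deconvolution turns these into a slow displacement that starts before zero and continues beneath wave V. Her plot begins too late to reveal it.

She should locate silences longer than 490 ms in each reader's own track and set the filtered EEG to zero during all of them, even while the other reader is talking. No samples should be cut out. Both responses must then be recomputed from this same masked EEG and plotted, beside the originals, far into negative lags. The displacement's size and sign are not well established, so those plots are her guide. Peaks can be compared once the baselines coincide.

The design also needs repair. Alternating readers leaves different chapters in the two conditions, and different chapters can evoke substantially different responses. She needs new sessions in which each chapter is attended once and ignored once, with order counterbalanced.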